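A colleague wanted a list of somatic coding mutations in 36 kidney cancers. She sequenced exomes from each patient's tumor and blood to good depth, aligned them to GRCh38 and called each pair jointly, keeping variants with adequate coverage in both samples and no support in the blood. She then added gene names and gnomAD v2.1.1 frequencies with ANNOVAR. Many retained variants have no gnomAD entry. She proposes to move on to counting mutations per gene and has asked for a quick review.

She can go ahead. An old gnomAD release matters when population frequencies decide which tumor variants are inherited. Even very common alleles can be missing from that release, so they slip through and resemble recurrent mutations. Here, each patient's own blood made that decision. An inherited allele would appear in the well-covered normal and be excluded whether or not any database listed it. The frequency column is only descriptive, and blank entries are expected for somatic mutations. Refiltering against newer databases is unnecessary before she counts mutations per gene.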